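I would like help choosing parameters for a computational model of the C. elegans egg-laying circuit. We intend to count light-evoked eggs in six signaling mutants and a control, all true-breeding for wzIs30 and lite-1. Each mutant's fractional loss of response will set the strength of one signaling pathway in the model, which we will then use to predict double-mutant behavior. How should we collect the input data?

Collect it from wzIs30 heterozygotes. Some homozygotes develop abnormal HSNs, while heterozygotes look normal, according to bench impressions that lack counts. Dividing by the control removes that damage only if every background is equally affected, which is unsettled. Any extra damage would inflate a pathway's weight and carry into your predictions.

For all seven genotypes, mate homozygous transgenic males to nontransgenic hermaphrodites, with both parental strains homozygous for lite-1 and the relevant mutation. Make new crosses for each session, assay the fluorescent daughters, and fit the weights to their egg counts.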